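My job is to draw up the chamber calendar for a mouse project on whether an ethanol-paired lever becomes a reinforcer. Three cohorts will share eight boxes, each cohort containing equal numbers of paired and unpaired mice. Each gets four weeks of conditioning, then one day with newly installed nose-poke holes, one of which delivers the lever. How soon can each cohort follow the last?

Drift between cohorts is the obvious concern, but each contains both groups, so it won't be confounded with pairing.

What bothers me is allotting a single day to an action the animals have never performed. If an effect needs experience with the task before it shows, the calendar decides whether anyone sees it, and replication merely repeats the premature measurement. Three cohorts poking indifferently on their first day would make a persuasive, and possibly false, case that the lever has no value.

In rats, reinforcement by ethanol cues can be absent from the first test and surface only in some later ones, perhaps only among sign-trackers, which engage the lever during conditioning. The evidence is mixed, since other laboratories commonly get food-cue effects in one session. For mice I have only a suspicion, which the first cohort can check. A short habituation visit won't replace that check: it doesn't guarantee a first-day effect in rats, and exploration hasn't been established as the cause.

So I'll book four consecutive unrewarded test days per cohort, with sign-trackers identified on the last conditioning day. We'll specify the comparisons now, covering pairing, hole and session, plus sign-trackers against other paired mice, and correct for their number. If mice share the delay, the paired group's extra preference should grow after the first test, though it may fade again. Each new cohort can enter the boxes four weeks and four days after the previous one.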